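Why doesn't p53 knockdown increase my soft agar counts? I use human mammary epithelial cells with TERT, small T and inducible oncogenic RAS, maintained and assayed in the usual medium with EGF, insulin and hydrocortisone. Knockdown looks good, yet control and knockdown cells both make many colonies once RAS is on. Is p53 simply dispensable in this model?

You cannot tell yet, because continuous EGF, insulin and hydrocortisone can let these cells form colonies despite functional p53. Wash the cells and omit all three from both agar layers and the overlay for the first three days, keeping RAS induced. Then resume complete medium with inducer. Control colonies should become scarcer while knockdown cells form substantially more. This has support from only one cell system, so compare both schedules side by side. Describe any difference as p53-dependent colony formation after transient supplement deprivation.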